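A reporter peptide is meant to tell you whether an enzyme can close a ring. It carries tags for detection, and the enzyme must handle those too. One enzyme accepts a FLAG-tagged peptide, while another can leave it open, possibly because of FLAG's dense charge. A more neutral tag can restore ring closure.

Electrophysiologists test light-driven pumps by expressing them in frog egg cells. Fusing a fluorescent protein directly to a pump's end can silence its current, although many related pumps tolerate this. In both fields, a tag that is harmless in one combination decides the result in another.

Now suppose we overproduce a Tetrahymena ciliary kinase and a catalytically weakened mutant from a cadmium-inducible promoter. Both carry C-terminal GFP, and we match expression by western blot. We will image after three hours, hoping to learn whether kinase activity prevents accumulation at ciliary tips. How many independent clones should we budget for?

Notice that every clone will report through the same attachment. Its effects can depend on what it is attached to, so our wild type, like the tolerant enzyme, vouches only for its own combination.

Here, though, the danger is a gained behaviour. Many GFPs associate weakly, which probably can hold a fusion wherever it becomes concentrated. The mutant might reach that concentration at the tip while the active kinase never does, however equal the blots look. We would then announce a trafficking defect.

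A tag can create a localization seen only in the mutant, and extra clones will simply reproduce it. So budget for four constructs first. Rebuild both kinases with an unrelated monomeric tag, such as mCherry, keeping promoter, linker and fusion position constant. Confirm that the retagged wild type is active, and compare background-subtracted tip-to-shaft ratios at similar expression. Use several clones of each to estimate variation, and expand only if the difference appears under both tags.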